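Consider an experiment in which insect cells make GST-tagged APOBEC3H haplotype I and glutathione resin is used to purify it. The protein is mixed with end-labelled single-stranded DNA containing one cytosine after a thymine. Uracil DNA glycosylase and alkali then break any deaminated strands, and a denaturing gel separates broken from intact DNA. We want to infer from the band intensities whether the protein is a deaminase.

Each strand carries one label, so background-corrected product and substrate intensities, P and S, give the fraction deaminated: f = P/(P + S).

At low conversion, f ≈ aEst, where a is intrinsic activity, E is enzyme concentration, t is time and s is the share of activity surviving preparation. A stained gel estimates E but reveals nothing about s. A blank lane therefore cannot distinguish a ≈ 0 from s ≈ 0.

Now write s = s(capture) × s(storage) × s(elution). For this fusion, the last factor can be effectively zero, and the storage factor falls even at 4°C. Increasing E or t cannot overcome a zero, so we remove both steps.

It follows that we should wash the resin and immediately assay the beads themselves. Combine 18 µL of 50% slurry with 2 µL of 1 µM DNA, keep suspended for two hours at 37°C, and process the supernatant. Glycosylase-dependent product that is absent with E56A mutant beads establishes a > 0, though it supplies no reliable kinetic constant.

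The elution factor remains unexplained and unquantified. Check it by comparing beads and eluate from one batch at equal E.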